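Calcium imaging in worms is meant to reveal how well nerves drive muscles. Yet animals with badly impaired transmitter release can reach normal peak signals, probably because their muscles compensate. Only prolonged stimulation shows them tiring early. The size of a downstream response need not reflect the health of what produces it.

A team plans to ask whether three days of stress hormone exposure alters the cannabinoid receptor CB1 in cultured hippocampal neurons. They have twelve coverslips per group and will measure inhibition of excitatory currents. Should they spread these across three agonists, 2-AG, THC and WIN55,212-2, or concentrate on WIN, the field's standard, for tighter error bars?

The second design infers a component's health from one robust output, and such outputs can stay high while the component deteriorates. WIN's inhibition is like the calcium peak, and could lead the team to acquit a damaged receptor. The resemblance is only in pattern, since the probable explanation here is that WIN activates receptors so effectively that few are needed.

Its entire concentration-response curve, midpoint included, can look normal when natural cannabinoid signaling is almost gone. Laboratories differ on this, which is reason to check directly.

The team should use all three, testing the brain's own 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM. Unlike the worms, these synapses need slow stimulation, at 0.1 Hz, because faster rates blunt partial agonists. CB1 should be called intact only if those two curves also match controls.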